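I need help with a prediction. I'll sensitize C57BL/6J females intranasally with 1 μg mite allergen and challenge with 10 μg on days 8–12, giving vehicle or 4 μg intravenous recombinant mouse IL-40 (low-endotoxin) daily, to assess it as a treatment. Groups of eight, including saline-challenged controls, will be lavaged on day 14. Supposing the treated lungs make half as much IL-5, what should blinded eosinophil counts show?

You should see fewer eosinophils in the treated mice. IL-5 drives their production in marrow and prolongs their survival in the airway. Saline controls should have almost none, while vehicle-treated, mite-challenged mice should have roughly 100,000 or more per lavage, depending on the extract.

Injected IL-40 could do things that the mouse's own IL-40 never does, since the dose and distribution differ. That would matter if you were defining the cytokine's natural role. You are assessing a treatment, however, so whatever the injected protein does to inflammation is the effect you want to measure, and the vehicle group is the right comparison.

The straightforward prediction therefore holds. Expect treated counts between those of the vehicle and saline groups, with both the absolute number and the percentage of eosinophils reduced. A fall of a third to a half is a reasonable rough guess, although the response need not be proportional to IL-5, because eotaxins also govern recruitment. With eight mice per group, expect some overlap between individual treated and vehicle animals.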